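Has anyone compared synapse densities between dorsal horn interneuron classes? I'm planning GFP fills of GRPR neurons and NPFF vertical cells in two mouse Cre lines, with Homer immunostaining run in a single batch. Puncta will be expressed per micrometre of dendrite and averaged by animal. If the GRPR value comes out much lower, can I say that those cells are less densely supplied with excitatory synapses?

Best answer: People will object that the dendritic trees differ in size, but you already normalise to length. The harder issue is that you're comparing two populations with a detector assumed to work equally well on each. If its sensitivity depends on cell type, you get a difference even when the true numbers match, and processing everything together won't remove it.

NPFF vertical cells reportedly have clear Homer puncta in their spines. GRPR neurons have many excitatory synapses where Homer is very weak, even beside brilliantly stained ones. Their Homer1 mRNA isn't reduced, and there is no explanation yet. The bias thus points towards the very result you're imagining, so you couldn't make that claim. Nor is there a known correction factor.

Inject Cre-dependent PSD95-tagRFP virus along with the fill in both lines, at about 5 × 10⁹ genome copies per 300 nl, and wait some 18 days. Check spine density against fill-only animals in case the tag changes it. Keep Homer on a few sections to estimate what it overlooks in each class, but base your comparison on tagRFP puncta in doubly labelled dendrites.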